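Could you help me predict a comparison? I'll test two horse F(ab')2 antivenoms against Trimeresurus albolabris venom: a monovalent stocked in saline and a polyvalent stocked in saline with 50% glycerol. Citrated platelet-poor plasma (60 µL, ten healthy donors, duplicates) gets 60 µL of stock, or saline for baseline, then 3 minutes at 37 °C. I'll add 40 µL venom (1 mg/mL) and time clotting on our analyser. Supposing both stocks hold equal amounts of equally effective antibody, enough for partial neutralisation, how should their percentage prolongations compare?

Equal amounts of equally effective antibody should leave the same amount of venom active, so neutralisation alone would prolong clotting equally. However, the polyvalent also brings in glycerol, which your saline baseline lacks. Would it be dilute enough to ignore? Adding 60 µL of a 50% stock gives 25% during incubation and about 19% in the final 160 µL, or roughly 2.5 M.

That is enough to matter. This venom clots citrated plasma mainly through thrombin-like enzymes acting on fibrinogen, and so much glycerol substantially raises viscosity and should slow fibrin formation. Every donor's polyvalent sample shares that bias, so replication won't remove it.

To measure its size, run venom with 50% glycerol in saline and no antibody. For the comparison itself, exchange the polyvalent into saline and rematch the antibody concentrations, or give both stocks and the baseline the same glycerol content.

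As designed, expect the polyvalent to show the greater percentage prolongation, with the excess coming from glycerol rather than better neutralisation.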